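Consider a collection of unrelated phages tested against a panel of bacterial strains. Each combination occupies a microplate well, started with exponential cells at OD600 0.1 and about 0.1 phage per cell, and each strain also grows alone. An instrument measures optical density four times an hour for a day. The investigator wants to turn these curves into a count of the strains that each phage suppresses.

Most people would first compare curve areas up to the control's entry into stationary phase, as the conventional virulence index does. To see what this assumes, consider how the curves arise.

Growth raises turbidity and lysis lowers it. The area lost by time T is the integral of the control curve minus the infected curve. If they coincide until T, that loss is zero, whatever follows. Yet the plateau marks only the end of the host's growth, and some phages lyse later.

Imagine a control climbing linearly from almost zero to OD 1.2 at eight hours and staying there. Its area is 4.8 at eight hours and 24 at 24 hours. An infected culture follows it for eight hours, drops steadily to 0.2 by twelve hours, and remains there. Its total area is 4.8 + 2.8 + 2.4 = 10. The ratio is thus 1 at the plateau but about 0.4 after a day.

Extending the window need not lose early killers whose hosts regrow. Delaying that same control curve by eight hours leaves an area of 14.4, for a ratio of 0.6.

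The procedure follows from this reasoning.

1. Integrate every curve from infection to 24 hours, so that late losses count.
2. Form R = AUC(infected)/AUC(control), where AUC is that area and the control is the same strain.
3. Count strains with R below 0.8, verifying that the threshold falls outside control variation.
4. Because R blends timing with depth of killing, report speed separately as the earliest time the cumulative ratio is below 0.8.
5. Recalculate at the plateau and examine pairs whose calls differ, separating late lysis from regrowth.
6. Verify hits by plating dilutions of purified phage.

Nothing here proves that 24 hours is optimal, and late lysis is known from few phages. If the curves are still separating at the last reading, pilot a longer run.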